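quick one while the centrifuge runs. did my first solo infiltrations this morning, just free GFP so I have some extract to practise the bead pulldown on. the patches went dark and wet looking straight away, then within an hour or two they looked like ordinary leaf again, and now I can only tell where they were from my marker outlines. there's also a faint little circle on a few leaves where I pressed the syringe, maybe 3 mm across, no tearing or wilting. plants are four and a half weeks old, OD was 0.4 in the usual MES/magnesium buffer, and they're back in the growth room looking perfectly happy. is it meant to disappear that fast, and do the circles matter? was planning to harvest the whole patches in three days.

Yes, it's meant to disappear that fast, and the circles don't matter. The dark, wet look is just buffer filling the air spaces inside the leaf. It clears within an hour or two as the water is absorbed or evaporates, leaving the bacteria in place. The faint rings are pressure marks from the syringe tip, which are very common and tend to get lighter with practice.

Your plant age and OD are both standard, and three days is a good harvest time for free GFP. Take the whole patches as planned, circles included. Go over any faint marker outlines today, since the patches may still look like ordinary leaf at harvest. If you have a blue lamp with an orange filter, or a fluorescence microscope, a quick look beforehand will let you pick the brightest ones.

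When you harvest, cut just inside the outlines, leave out the midrib, weigh the tissue and freeze it straight away in liquid nitrogen. About half a gram is plenty for a practice pulldown, and spare portions will keep at minus 80 for another go. Save a little input and unbound extract to run beside the bead sample, so you can see how well the capture worked. Free GFP runs at about 27 kDa, and with good expression the beads may even turn visibly green.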